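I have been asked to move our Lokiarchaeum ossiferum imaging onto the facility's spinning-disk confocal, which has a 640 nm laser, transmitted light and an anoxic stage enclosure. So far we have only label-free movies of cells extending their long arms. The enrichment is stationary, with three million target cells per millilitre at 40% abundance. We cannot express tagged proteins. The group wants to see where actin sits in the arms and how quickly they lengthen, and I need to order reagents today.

I will order the original SPY650-FastAct, checking that there is no X suffix. FastAct_X is tempting because it suits rapid turnover in eukaryotes, but it and SiR-actin barely stain this organism. Changing microscopes will not improve their labelling.

I will add stock to the culture at 1:1,000, seal it anaerobically in an uncoated glass chamber and wait at least three hours. These are workable conditions, though possibly not the best ones. Then I will film near 22 °C under anoxic gas, every 10–30 seconds, at the lowest laser power that reveals the arms.

FastAct roughly halves protrusion growth, so those movies only answer the location question. Native speed must come from unstained cells of the same culture, filmed by differential interference contrast. I will align on cell bodies, draw kymographs and divide length change by time. The size of the slowdown is poorly established, so I will report my own stained-to-unstained ratio.

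For specificity, unstained cells and bacterial partners should be dark, and 100–250 ng/ml swinholide A should dim a separate stained aliquot.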